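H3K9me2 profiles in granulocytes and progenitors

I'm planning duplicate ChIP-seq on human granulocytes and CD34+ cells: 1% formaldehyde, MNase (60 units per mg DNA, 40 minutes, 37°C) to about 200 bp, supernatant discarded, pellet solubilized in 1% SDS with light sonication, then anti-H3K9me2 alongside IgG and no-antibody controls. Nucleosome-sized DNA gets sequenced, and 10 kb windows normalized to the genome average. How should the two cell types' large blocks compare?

Let's ask whether the preparation alone could draw blocks. Each 10 kb window holds roughly 50 nucleosomes, so local MNase preferences largely average out. Regional density might vary by roughly 10 to 20%, against perhaps twofold enrichment for H3K9me2. Discarding the supernatant could lose open chromatin, but we'd need to lose about half of it to mimic that contrast. Crosslinking should keep most fragments in the pellet, and SDS with sonication recovers compact chromatin too. Sequencing some input would help with weak differences, since IgG measures recovery poorly.

We also have 40 warm minutes in which granulocyte proteases could clip H3 tails. Prior fixation and the usual protease inhibitors should limit that, and partial loss would mainly lower yield without moving blocks.

So we should see real domains, hundreds of kilobases to megabases long, largely shared between the two cell types over gene-poor, silent regions. Differences should appear as regional gains, losses and boundary shifts, including around genes that change activity during maturation. Because we normalize each sample to its genome average, we can compare block positions and relative enrichment, but not total H3K9me2 per cell.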